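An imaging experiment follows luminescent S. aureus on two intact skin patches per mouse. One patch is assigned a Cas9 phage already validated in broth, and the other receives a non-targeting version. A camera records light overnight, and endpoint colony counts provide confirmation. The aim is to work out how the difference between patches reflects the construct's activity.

Ordinarily one doses in buffer and reads the difference as activity, overlooking evaporation. A difference arises only after DNA entry, Cas9 and guide expression, and killing, which together take time T, typically hours. Expression probably requires moisture, which lasts for time W. Buffer gives W of approximately 15 minutes, so W is far below T, and even abundant phage may achieve nothing. Therefore aim for W ≥ T by spreading both phages in hydrogel, timing wetness, and estimating T from broth. The mechanism remains unconfirmed, so check the benefit against buffer-treated pairs using colony counts.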